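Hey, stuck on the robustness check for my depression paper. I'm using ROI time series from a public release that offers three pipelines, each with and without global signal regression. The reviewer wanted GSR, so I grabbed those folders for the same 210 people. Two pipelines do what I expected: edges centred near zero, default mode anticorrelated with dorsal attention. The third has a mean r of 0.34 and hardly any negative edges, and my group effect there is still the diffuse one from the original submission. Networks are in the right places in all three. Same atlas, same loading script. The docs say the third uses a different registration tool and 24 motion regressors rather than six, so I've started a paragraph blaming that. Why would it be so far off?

My bet is that the third set hasn't had global signal regression, whatever its label says, so hold that paragraph. GSR centres correlations near zero and produces plenty of negative edges. A mean of 0.34 with hardly any negatives looks like data without it, and neither a different registration tool nor 24 motion regressors would undo that centring.

Most likely you downloaded the non-GSR folder, or a path or cached file still points to your original data. Print the full path actually loaded for one person, then compare that array with the same pipeline's non-GSR version. A maximum absolute difference of zero means they're identical. If so, download both variants afresh into separate empty folders and compare again. If the fresh GSR copy differs and its edges centre near zero, the mix-up was local and you can simply rerun. Check all 210 in case the files are mixed.

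If the fresh copies are also identical, or both have a mean near 0.34, the release is probably mislabelled or the step was skipped. Look at its known issues and the regressor list in the pipeline configuration, and send the maintainers that comparison.

You needn't wait for them. Regress the supplied global signal out of the non-GSR series, ideally together with the other confounds and with matching filtering, so you don't reintroduce noise. Confirm the filtering from the power spectra, since that label could be wrong too. Band-passed series should have little power above the stated upper cutoff. If you have only ROI series, their mean weighted by parcel size is a reasonable proxy for the global signal, provided you describe it as such. Otherwise, report the two verified pipelines and explain the omission.

Once all three have had the same GSR and filtering, see how much of the gap remains. Registration and motion regressors are candidates for that remainder, but are untested until you vary them one at a time.

For now, don't count the diffuse group effect as surviving GSR, since you've probably just repeated the original analysis. If it shrinks with real GSR, report that and compare motion and global signal amplitude between groups, because the removed component can contain both artefact and neural signal.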